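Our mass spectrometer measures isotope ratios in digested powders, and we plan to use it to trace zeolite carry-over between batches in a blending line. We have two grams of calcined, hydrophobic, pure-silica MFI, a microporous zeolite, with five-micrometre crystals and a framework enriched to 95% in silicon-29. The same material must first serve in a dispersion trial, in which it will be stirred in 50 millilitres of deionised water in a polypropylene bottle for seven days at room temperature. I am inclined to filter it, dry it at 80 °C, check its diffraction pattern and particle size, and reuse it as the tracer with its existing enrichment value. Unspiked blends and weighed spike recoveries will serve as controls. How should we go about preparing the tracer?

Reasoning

The enrichment value could change during the trial only if the powder gained ordinary silicon or lost one isotope preferentially. Water can open and reclose silicon-oxygen bonds in zeolites, even at room temperature, but that exchanges oxygen. Diluting the silicon-29 requires another source of silicon, and polypropylene supplies essentially none. Two grams of silica contain about 0.95 grams of silicon. Even if the deionised water carried a generous milligram per litre, our 50 millilitres would hold 0.05 milligrams, so complete exchange would lower the enrichment by only about 0.005 percentage points.

Dissolution is similarly limited. Amorphous silica saturates near 120 milligrams per litre at room temperature, and crystalline, hydrophobic MFI should release less. That puts the loss at about six milligrams at most, or 0.3% of the material. Silicon isotope fractionation is typically a few parts per thousand, and acting on so small a fraction it would leave the bulk ratio effectively untouched.

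We might also worry that retained water would make a weighed spike contain less silicon than the same mass of fresh powder. However, pure-silica MFI takes up very little water at ambient pressure, and drying at 80 °C should remove most of that. A week of soaking may create some extra silanol groups, but any residual moisture would affect the mass without altering the isotope ratio, and an appreciable error would show in the weighed recoveries.

That leaves the possibility that stirring chips the crystals or drying cakes them, so that they travel through the line differently. The planned particle size measurement addresses this directly, while diffraction would reveal substantial framework damage. The unspiked blends then give us the background ratio against which carry-over is measured.

We can be confident that none of these effects undermines reuse. We should go ahead as planned, filtering the powder, drying it at 80 °C, checking its diffraction pattern and particle size, and using it with the existing 95% enrichment value.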